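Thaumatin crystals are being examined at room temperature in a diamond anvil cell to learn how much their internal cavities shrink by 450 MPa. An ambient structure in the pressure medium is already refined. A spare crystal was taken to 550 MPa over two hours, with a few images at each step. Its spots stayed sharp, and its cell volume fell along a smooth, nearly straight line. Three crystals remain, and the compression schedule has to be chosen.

The schedule follows from how Bragg spots form. Their intensity is proportional to |⟨F⟩|², where ⟨F⟩ is the structure factor averaged over unit cells. If a fraction x of cells switches from conformer A to B, then ⟨F⟩ = (1 − x)F_A + xF_B. A random mixture diverts intensity into diffuse scattering, and mismatched contacts can destroy long-range order. This is the proposed reason why some crystals stop diffracting at a transition, and why an overnight hold well below it can help them.

Ordinary elastic compression leaves x at zero. Every cell shrinks alike, so spots stay sharp and V(P) ≈ V₀(1 − βP), where β is the compressibility. The spare thaumatin crystal behaved in just this way to 100 MPa beyond the target. There is therefore no loss of order for an overnight hold to prevent.

Compress a fresh crystal to 450 MPa at the rate already used. Collect as soon as the pressure and cell dimensions are steady, then calculate cavity volumes in this structure and the ambient one with the same probe radius.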